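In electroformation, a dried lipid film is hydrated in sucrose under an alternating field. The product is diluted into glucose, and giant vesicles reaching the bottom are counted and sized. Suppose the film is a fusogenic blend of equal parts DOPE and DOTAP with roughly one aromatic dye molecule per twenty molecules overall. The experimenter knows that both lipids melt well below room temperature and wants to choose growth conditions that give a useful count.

Work backward from the count. Each settled vesicle is a bilayer that has separated from its neighbors and enclosed sucrose. Growth should therefore require both fluid chains and a lamellar film whose layers can part.

Chain melting supplies only the lower bound. The onset of nonlamellar structure supplies an upper one:

T(chain melting) < T(swelling) < T(nonlamellar onset).

Both bounds belong to the complete mixture. Unlabeled DOPE/DOTAP is lamellar from 4 to 60 °C, but about 5 mol% dye brings the onset down to around room temperature. Plasma treatment and stronger fields do not compensate, so uncooled runs give essentially nothing usable.

The labeled blend is lamellar near 4 °C. Accordingly, swell at 3 ± 1 °C for three hours in 150 mM sucrose, using plasma-cleaned ITO and a higher amplitude than for DOPC. Count after 30 minutes in osmotically matched glucose at 20 °C.

This argument is an inference supporting an empirical setting. For another blend, compare cold and ambient swelling with everything else fixed, including prior thermal history. Lamellar-looking phosphorus-31 NMR spectra alone cannot exclude connections between bilayers.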